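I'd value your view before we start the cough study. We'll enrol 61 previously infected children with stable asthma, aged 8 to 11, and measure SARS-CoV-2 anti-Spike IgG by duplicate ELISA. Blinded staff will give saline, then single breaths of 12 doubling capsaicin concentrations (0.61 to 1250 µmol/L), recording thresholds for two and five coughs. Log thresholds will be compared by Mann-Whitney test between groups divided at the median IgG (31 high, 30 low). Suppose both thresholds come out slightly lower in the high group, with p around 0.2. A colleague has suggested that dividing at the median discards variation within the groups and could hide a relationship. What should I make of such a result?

On its face, that result gives no clear evidence that children with more anti-Spike IgG have a different cough sensitivity. But could the median split I queried be hiding a convincing relationship? For a roughly linear trend and normally distributed log IgG, splitting shrinks the correlation to about 80% of its value. With 61 children, p around 0.2 corresponds to a correlation of roughly 0.16 in size. Undoing the shrinkage gives about 0.2, with p a little above 0.1, which is still weak and compatible with zero. To conceal something strong, the relationship would have to be U-shaped or confined to extreme antibody levels, and we have no particular reason to expect either. Both thresholds leaning the same way adds little, since they come from the same challenge.

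So my objection is unlikely to change the reading. I'd report the threshold differences in doubling concentrations, with confidence intervals, and say that no association was detected, although a study this size cannot exclude a modest one.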